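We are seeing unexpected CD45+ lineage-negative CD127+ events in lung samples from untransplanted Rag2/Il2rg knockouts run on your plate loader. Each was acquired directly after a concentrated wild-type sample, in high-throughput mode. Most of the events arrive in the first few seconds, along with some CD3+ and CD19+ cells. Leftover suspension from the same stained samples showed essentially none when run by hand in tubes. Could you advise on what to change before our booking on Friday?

This is almost certainly carryover from the preceding wild-type well. The early burst, the T and B cells that these mice cannot make, and the clean manual tubes all point to the loader. For Friday, I'd make these changes:

1. Run knockouts and other low-count samples first and wild types last, with two buffer wells between groups.
2. Switch to standard mode and raise the wash volume to the upper end of its range, since high-throughput mode trades cleaning for speed. Allow extra time in your booking.
3. Dilute wild-type samples to roughly 2 to 5 million cells per ml and filter them just before loading. Buffer with 2 mM EDTA helps limit sticking.
4. Test the setup with a wild-type well followed by three buffer wells. The first blank with essentially no CD45+ cells tells you how much washing you need.

If cells persist, run the loader's cleaning cycle and have the probe, tubing and wash station checked. Tubes are a sound fallback for the critical samples.

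For the existing data, use the manual runs. Gating out the first seconds removes most carryover, but the remainder can still distort a rare population. Also inspect the time plots of any transplanted samples that followed wild types, where contamination would look like engraftment.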